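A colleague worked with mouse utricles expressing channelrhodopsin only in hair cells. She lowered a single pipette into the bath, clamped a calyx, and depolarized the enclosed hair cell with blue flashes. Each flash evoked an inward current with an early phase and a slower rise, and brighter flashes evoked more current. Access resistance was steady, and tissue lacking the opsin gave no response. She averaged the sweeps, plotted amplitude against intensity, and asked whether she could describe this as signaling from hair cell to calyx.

Her interpretation is reasonable. Graded currents with two phases can be misleading in paired recordings, where a K+-filled stimulating pipette sits beside the calyx. If that pipette loses its seal on the hair cell, positive commands push K+ onto the afferent and imitate a synaptic response. Those experiments need evidence that the stimulating electrode still records membrane capacitance and voltage-gated currents.

Here, light supplied the stimulus, and the only pipette was the one recording the calyx. There was no presynaptic electrode to expel K+, so there is no presynaptic seal to validate. Her opsin-negative tissue also addresses the ordinary concern that illumination affects the electrode or afferent directly.

She should keep the analysis she has. That means subtracting the preflash baseline, averaging repeats at each intensity, and measuring latency and amplitude in consistent windows, with each calyx counted once in the summary. She can report that hair cell stimulation drives a calyx current. Whether glutamate carries the signal is a separate question, which she can approach with receptor antagonists as usual.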